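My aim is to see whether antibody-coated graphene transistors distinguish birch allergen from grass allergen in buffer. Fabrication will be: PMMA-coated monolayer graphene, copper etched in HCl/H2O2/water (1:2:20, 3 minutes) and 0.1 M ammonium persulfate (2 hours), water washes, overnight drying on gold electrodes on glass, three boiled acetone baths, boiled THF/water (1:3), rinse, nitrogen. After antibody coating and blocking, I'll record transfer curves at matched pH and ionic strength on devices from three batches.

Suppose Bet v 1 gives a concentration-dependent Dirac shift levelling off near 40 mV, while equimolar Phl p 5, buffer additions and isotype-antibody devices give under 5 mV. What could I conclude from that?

I first ask what could move the Dirac point other than antibody capture. Changes in pH or salt, drift and liquid handling all can, but the solutions are matched and buffer additions give under 5 mV. Bet v 1 might simply stick to graphene or residual PMMA better than Phl p 5 does, but then it should also shift the isotype devices. To explain the result, nonspecific effects would have to be at least eight times larger than those controls show.

Next I consider whether fabrication could damage the graphene. Peroxide, persulfate, boiling solvents and transfer can leave tears, some defects and doping. The etches are fairly mild, though, and acetone and aqueous THF do not readily attack the lattice. Damage serious enough to matter would flatten the transfer curve, push its minimum out of range or make it unstable. Modest damage mainly changes mobility and the starting voltage, and each shift is measured against that device's own baseline. The controls also share the same processing, so I can't see how defects would produce a saturating response that requires both the right antibody and the right allergen.

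I also wonder whether Phl p 5 could bind but remain electrically quiet, since the signal depends on charge and distance from the surface. That is possible in principle, but these are unrelated proteins, so substantial cross-reactivity is unlikely, and the devices would still be telling them apart.

I would conclude that the transistors detect Bet v 1 through antibody-specific binding and distinguish it from Phl p 5 in this buffer over the tested range, with at least an eightfold signal difference at the plateau. The levelling off is consistent with filling the accessible antibody sites. That meets the stated aim, while performance in pollen extracts or against Bet v 1 homologues from alder and hazel remains a separate question.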